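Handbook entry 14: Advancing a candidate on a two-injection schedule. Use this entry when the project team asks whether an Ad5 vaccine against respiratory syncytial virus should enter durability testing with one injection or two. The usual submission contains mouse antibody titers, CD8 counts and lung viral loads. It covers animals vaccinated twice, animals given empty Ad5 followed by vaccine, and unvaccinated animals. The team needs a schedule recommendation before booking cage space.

1. Require a matched run that includes buffer followed by vaccine. Empty Ad5 usually suppresses later antibody and CD8 responses to the insert, which can make an unnecessary prime look essential.
2. Recommend two injections only if they usefully outperform that buffer-first group, because it represents the real single-injection option.
3. Report empty-first minus buffer-first, with confidence intervals, for log titers, T cells and viral load individually, because antibodies sometimes increase while T cells decline.
4. Recheck that difference for each candidate, since experience elsewhere is inconsistent and suppression is not guaranteed.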